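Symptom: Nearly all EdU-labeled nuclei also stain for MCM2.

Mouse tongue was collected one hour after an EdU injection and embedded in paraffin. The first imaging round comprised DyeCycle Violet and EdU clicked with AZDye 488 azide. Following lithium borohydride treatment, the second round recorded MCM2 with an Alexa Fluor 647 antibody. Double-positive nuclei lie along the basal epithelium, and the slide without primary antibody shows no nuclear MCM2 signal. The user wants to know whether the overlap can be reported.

Likely cause: The overlap is real. MCM2 is part of the replicative helicase, so cells that were copying their DNA an hour before collection should contain it.

Near-total overlap can be an artifact when a later antibody is imaged in the same channel as EdU. Clicked AZDye 488 remains fluorescent after borohydride, unlike similar dyes on antibodies, and gets counted as the new marker. In this experiment, however, MCM2 was recorded in far-red, well away from the green EdU signal. Whatever remains in green does not affect that measurement, and the routine negative control is clean.

Action: Proceed with ordinary scoring.

1. Align the two rounds using DyeCycle Violet, which lasts through the treatment.
2. Outline the nuclei and measure green EdU and far-red MCM2 in each.
3. Apply your usual thresholds, using the slide without primary antibody to define MCM2 background.
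4. Divide the number of double-positive nuclei by the number of EdU-positive nuclei, and report that value for each mouse.

There is no need to bleach again or repeat the staining.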